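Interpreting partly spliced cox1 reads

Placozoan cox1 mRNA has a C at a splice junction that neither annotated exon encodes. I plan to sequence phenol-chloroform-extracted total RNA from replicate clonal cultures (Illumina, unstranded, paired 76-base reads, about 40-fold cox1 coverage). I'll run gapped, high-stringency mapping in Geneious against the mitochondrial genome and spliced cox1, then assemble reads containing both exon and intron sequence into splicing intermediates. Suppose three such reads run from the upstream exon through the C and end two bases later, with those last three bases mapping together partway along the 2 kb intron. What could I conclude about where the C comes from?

Gapped mapping was developed for exons long enough to give a distinctive match on each side of a junction. Your reads have that on the upstream side, but their placement in the intron rests on three bases. A given triplet occurs by chance about once in 64 positions, so a 2 kb intron should offer roughly 30 matches on one strand, depending on composition. High stringency doesn't help, because all those matches are perfect. Three reads agreeing doesn't help either, since the mapper will tend to put the same triplet in the same place.

The other question is whether those endings represent an intermediate at all. If the two bases after the C match the downstream exon, these could simply be mature mRNA reads. If they match the sequence just inside the intron's start, an unspliced transcript with an edited or miscalled base could explain them. If they match neither and are of good quality, an intermediate becomes more plausible, but its location remains unknown.

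You therefore couldn't conclude where the C comes from. A one-base exon is possible, but these reads don't establish it or exclude editing. Check their mates, and look for reads continuing from the upstream exon through the C into at least 20 bases of unique intron sequence. As 40-fold coverage may capture few intermediates, I would use RT-PCR on DNase-treated RNA, with one primer in the upstream exon and another well beyond the candidate site, then sequence the product. Finding the complementary intermediate, with intron sequence leading through that same C into the downstream exon, would make a strong case.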